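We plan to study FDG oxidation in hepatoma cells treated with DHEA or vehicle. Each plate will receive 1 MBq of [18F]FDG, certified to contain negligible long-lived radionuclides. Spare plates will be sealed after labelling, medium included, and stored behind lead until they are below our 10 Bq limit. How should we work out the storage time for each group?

Long-lived contaminants are the usual concern, and your certificate answers that.

Any estimate involving this inhibitor and this tracer makes me ask whether it assumes suppression. Although DHEA inhibits glucose-6-phosphate oxidation, it can increase FDG uptake and oxidised products, possibly through substrate-dependent effects. Laboratories report differing outcomes, so claims about the responsible enzyme need checking with FDG-6-phosphate and separate knockdowns of the glucose-6-phosphate and hexose-6-phosphate dehydrogenases.

That increase may well occur in your plates, but it only moves fluorine-18 between molecules and compartments inside one sealed container. Total activity is unchanged. Use the ordinary decay calculation for both groups: with a 110-minute half-life, you need 17 half-lives, so allow 32 hours, then follow your normal release procedure. The DHEA plates need no extra time.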